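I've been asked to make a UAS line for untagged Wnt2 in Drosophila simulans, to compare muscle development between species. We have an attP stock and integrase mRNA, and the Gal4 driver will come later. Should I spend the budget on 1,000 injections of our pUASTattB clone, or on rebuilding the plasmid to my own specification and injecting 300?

The larger batch only pays if the gene is harmless while off. But off usually means turned down, which may be insufficient near something sensitive. I remember that lighting can interfere with faint magnetic resonance signals even with the wall switch off, probably because its circuitry remains energised.

Withholding Gal4 is my wall switch, and the hsp70 promoter may stay live. I could lose every carrier.

In melanogaster, this construct can kill injected animals, probably through leak, and numbers, dilution or cooling may not overcome that, whereas insulation can. Results with Wg are mixed even there, so simulans needs testing. I'll rebuild with two flanking gypsy insulators, inject beside a harmless control, and compare larval and pupal survival before buying more injections.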